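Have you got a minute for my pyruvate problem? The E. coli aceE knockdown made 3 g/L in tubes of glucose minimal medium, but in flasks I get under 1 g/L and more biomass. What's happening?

Most likely the better aeration in your flasks is letting the cells burn the pyruvate. A knockdown leaves some pyruvate dehydrogenase, and in an oxygen-limited tube, high NADH inhibits that remainder and slows the TCA cycle, so pyruvate spills out. With more oxygen, more carbon goes into biomass and CO2. The flasks may also run out of glucose earlier and then consume the pyruvate, so an endpoint sample could be missing a good peak.

The other possibility is weaker repression in the flasks. A heavier inoculum or very late induction leaves too few doublings to dilute out existing enzyme, while an extra seed passage under induction gives faster growing escape mutants time to take over. If you use aTc, a lit shaker can degrade it too.

To separate these, split one preculture from a fresh colony into your usual tube and two 250 mL flasks, one holding 25 mL and one holding 100 mL. Use the same medium, inducer and starting OD, around 0.05. Measure OD, glucose, pyruvate and pH every three or four hours through the day and again the next morning. If the fuller flask behaves like the tube, aeration is your answer, and you can use that fill or slower shaking. Check lactate too, as it takes over when oxygen gets too low. If pyruvate peaks and falls as glucose runs out, harvest earlier or feed glucose. If both flasks now produce well, your earlier seed culture or induction was probably responsible.

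Should both flasks stay poor, retest a few colonies from them in tubes. Poor production there points to escape, so return to the frozen stock and keep the seed cultures uninduced. If they still produce, try limiting nitrogen with glucose in excess, which caps biomass and leaves the carbon to overflow. If you induce at inoculation, also try waiting until early exponential growth, with more than three doublings left, since induction during lag may favour weakly repressed cells. The benefit is uncertain for aceE, so compare yields side by side.

As titres rise, add about 100 mM MOPS at pH 7, because a few grams per litre of acid can overwhelm a minimal medium's buffer.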